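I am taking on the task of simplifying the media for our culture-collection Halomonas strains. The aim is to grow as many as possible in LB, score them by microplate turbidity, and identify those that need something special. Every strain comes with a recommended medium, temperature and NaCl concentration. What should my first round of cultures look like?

A recommended NaCl concentration does not reliably carry over into LB. About a fifth of Halomonas strains fail there at their own listed level, and most of them are listed at 5% or less. Since 8% NaCl by itself rescues around three quarters of that low-salt group, following the listings would fill my special-medium list with strains that do not belong on it.

My first medium will therefore contain 10 g tryptone, 5 g yeast extract and 80 g NaCl per litre, salt from powder included. I will preculture in it at whichever of 28 °C and 37 °C better matches each recommendation, checking viability in the original medium. Nothing from the freezer gets a negative score before day 14.

Weak and absent growers will get a second chance at 2% NaCl, which should bring coverage to about 95%. I will verify growth with a same-medium subculture from OD600 0.05, blanked appropriately, and log base and salt together. Any claim of a nutrient requirement must wait until adding that nutrient restores growth. I will make the 8% batch first.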